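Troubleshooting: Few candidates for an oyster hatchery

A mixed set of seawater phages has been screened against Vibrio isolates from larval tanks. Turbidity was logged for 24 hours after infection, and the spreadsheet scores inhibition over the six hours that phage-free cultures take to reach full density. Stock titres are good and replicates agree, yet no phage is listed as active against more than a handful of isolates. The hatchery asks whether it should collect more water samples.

**Possible cause:** Scoring ends too soon. Some phages clear a culture only once the control is in stationary phase, and a six-hour score cannot distinguish them from phages that do nothing.

**Remedy:** Reanalyse the existing logs before sampling again.

1. Take the area under every curve across the whole 0–24 hours.
2. Compute R as the area with phage divided by the area for the same isolate without phage.
3. Mark R below 0.8 as susceptible, after checking that this lies beyond normal control scatter, and recount each phage's hosts.
4. List speed separately, as the earliest reading at which the ratio of accumulated areas is below 0.8.

**Verification:** View the curves whose status changed. Late lysis appears as normal growth followed by a fall, whereas regrowth appears as an early dip and recovery. Confirm new hits by plating diluted, purified phage. Try a longer incubation if treated wells are still losing density relative to controls.

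**Caution:** Support for this effect is narrow and comes from Pseudomonas phages. If your curves show no late fall, the collection may really have limited coverage.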